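# Choosing which genes receive heat in HotNet2

When you run network analysis on underpowered gene-level association results, the input cutoff shapes what you recover. With HotNet2 on SKAT-O p-values from simulated rare-variant exomes, the obvious choices perform poorly:

- Heating only genes with a false discovery rate (FDR) below 0.05 lowers sensitivity toward that of single-gene testing. With fewer than 20 genes, HotNet2 does not run.
- Heating the top 50 or 100 pushes precision, the fraction of reported genes that are causal, below half.
- Cutting at a local FDR inflection point is unstable, usually giving low sensitivity or very low precision.

## Why

HotNet2 behaves like a filter on your shortlist, probably because diffusion transfers too little heat to rescue cold genes, although zeroing unlisted genes could itself produce this behavior. Causal genes often rank highly without reaching significance, and connectivity probably separates them from null genes.

## What to do

1. Select genes with FDR < 0.5.
2. If fewer than 20 pass, which is usual, take the 20 with the smallest p-values.
3. Give these genes a heat of −log p and all others zero.

Expect precision from about half with a couple of hundred subjects to about 90% with four times as many. These figures are optimistic because they assume the best choice of HotNet2's edge threshold, δ, which requires knowing the causal genes. With 20–50 causal genes, expect better precision than SKAT-O's top-ranked list, but no better sensitivity.

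## How to check

Run your top 20, 50 and 100 genes with a fixed rule for δ. Repeat several times, keeping the top 20 but moving the remaining scores to random genes of similar network degree. If these are reported about as often as the genes they replace, the additions look like noise. A clear excess for the original genes suggests that 20 is too few.

## How far it reaches

This holds for simulated traits with 10–50 causal genes, mostly clustered in the iRefIndex network. Twenty is a software minimum rather than an established optimum. Check first in real exomes, larger cohorts, highly polygenic traits, tumors and other networks or HotNet2 versions. Heating only top genes is also recommended for common variants, but don't assume that the same cutoff wins there.

## When the usual approach is right

Strict multiple-testing thresholds remain right for declaring a single gene associated. The relaxed cutoff only selects HotNet2's input.

For underpowered rare-variant results, start with FDR < 0.5 and a floor of 20 genes, and lengthen the list only if the check supports it.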